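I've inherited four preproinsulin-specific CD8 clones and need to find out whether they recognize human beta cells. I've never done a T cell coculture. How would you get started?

I'd first confirm that the clones respond to their peptide, then test them against HLA-matched beta cells, using overnight IFN-γ release for both. That lets you learn on cheap cells and makes a negative beta cell result interpretable.

1. Find each clone's epitope, restricting HLA allele and expansion protocol. Test for mycoplasma and freeze backups before experimenting.
2. Use cells about 10 to 14 days after restimulation. Rest thawed cells overnight in RPMI with 10% human serum and about 20 U/mL IL-2, then wash.
3. Pulse an HLA-matched line, such as T2 for A*02:01, with tenfold peptide dilutions from 10 µM to 10 pM for an hour at 37°C, and wash. Mix 20,000 T cells with 20,000 targets in 200 µL in round-bottom 96-well plates, in triplicate. Collect supernatant at 18 hours for ELISA.
4. Obtain beta cells carrying the right allele. Primary islets are the most convincing, but are variable and need ordering early. Stem cell-derived islets offer a steadier supply. EndoC-βH1 cells are convenient, but may need the restricting allele introduced.
5. Gently disperse and plate 20,000 to 30,000 cells per flat-bottom well. Treat half with IFN-α at about 1,000 U/mL for 24 hours to raise HLA, which avoids carrying IFN-γ into your ELISA. Wash, then add T cells at 1:1 and 5:1 overnight.
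6. Include T cells alone, targets alone, peptide-pulsed beta cells, and class I blockade or HLA-mismatched islets. Add an irrelevant clone if available.

A reproducible, HLA-dependent response to unpulsed cells indicates recognition. If only pulsed cells work, natural presentation by those targets is probably too low for that clone, so try preculturing them in high glucose. Also try a second beta cell source, ideally primary islets, before calling the clone negative, since antigen levels and processing may differ. If pulsed cells fail too, check target viability and HLA expression.

Freeze spare supernatant, because some autoreactive clones make little IFN-γ and show up better by MIP-1β. Confirm positives with a second donor and a killing assay.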